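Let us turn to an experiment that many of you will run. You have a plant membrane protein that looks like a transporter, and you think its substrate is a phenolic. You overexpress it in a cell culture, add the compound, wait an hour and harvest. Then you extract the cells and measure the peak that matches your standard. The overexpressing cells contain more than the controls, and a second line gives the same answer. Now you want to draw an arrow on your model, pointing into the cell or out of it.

A plant biochemist would notice at once that a phenolic has spent an hour with living cells. That is long enough for much of it to be attached to sugars and stored, and your peak includes none of those products. An exporter can cut that large store severalfold while the small free pool actually goes up. You would draw the arrow backwards, and your second line would simply repeat the error.

Why should the free pool rise? Perhaps transporter in internal membranes sends glycosides somewhere they get hydrolysed. That is unproven, and we don't know how common the reversal is, so check your own system.

First, run fed and unfed control cells on the LC-MS. This shows you the natural background and the derivatives. Look for gains of 162.053 daltons per hexose, and allow for several isomers. If metabolism is negligible, the parent in cells and medium will do.

Second, incubate your lines at the same density, with the same induction. Filter them, and freeze both the cells and the medium immediately.

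Third, extract the cells in acidified methanol, and measure parent and conjugates in both fractions, using a glycoside standard for the glycosides. If you have no mass spectrometer, measure before and after β-glucosidase, and verify that digestion is complete.

Fourth comes the step that matters most. Convert everything to moles per incubation and add parent to conjugates. Call the cell total C and the medium total M. Your retained fraction is C/(C + M). Also divide C + M by the dose, because uneven losses can pass for transport.

Finally, compare with the control. If retention falls and the medium gains, point your arrow outward. If the reverse happens, point it inward. If only the balance of free and conjugated forms shifts, think about metabolism or compartmentation. Your arrow shows net movement, and learning which form crosses takes a cell-free system.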